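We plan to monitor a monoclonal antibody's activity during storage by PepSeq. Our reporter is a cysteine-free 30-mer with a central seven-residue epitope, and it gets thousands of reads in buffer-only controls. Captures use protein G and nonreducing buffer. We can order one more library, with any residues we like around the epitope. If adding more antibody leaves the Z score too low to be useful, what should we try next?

With thousands of control reads, poor representation isn't your concern. What you are contemplating is redesigning the surroundings of a binding site. That can change recovery, but the outcome belongs to the whole molecule in that assay, and reasoning about binding alone may get even the direction wrong. Your most tempting redesign is a cysteine, to make dimers that engage both antibody arms, and it could waste your last order.

Expect a lone cysteine to lower PepSeq enrichment, however distant from the epitope. The evidence covers few antibodies, and the disulfide explanation is untested. Other flanking changes can raise or lower Z substantially, with no reliably helpful amino acid, so search among them. Keep the epitope intact, shift it along the 30-mer, and try varied paddings of alanine, glycine, serine and threonine. Test these in triplicate beside the original, then confirm the best in a fresh capture before adopting it.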